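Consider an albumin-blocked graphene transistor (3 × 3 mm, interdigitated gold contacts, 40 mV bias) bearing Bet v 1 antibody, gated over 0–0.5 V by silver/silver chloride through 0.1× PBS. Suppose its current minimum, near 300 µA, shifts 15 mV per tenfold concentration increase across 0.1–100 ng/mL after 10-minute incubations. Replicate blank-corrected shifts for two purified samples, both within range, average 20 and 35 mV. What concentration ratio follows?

I'll follow the allergen from the tube to the voltage reading. In the drop, it can bind antibody, stick to other surfaces or remain in solution. Ten minutes probably won't bring it to equilibrium, so some is left unmeasured. But the standards had the same incubation, and that incomplete capture is already built into the slope. To distort the ratio, the two samples would have to lose substantially different fractions from standards at the same concentrations. With purified material, an albumin-blocked surface and the same handling, I see little reason for that.

Once bound, the allergen changes the electrostatic environment of the graphene and moves the current minimum. Salt screens some of its charge, but the same 0.1× PBS applies throughout, so that too is included in the calibration.

Next I follow the current, because some can flow from the gate through the electrolyte to the graphene or gold and add to the channel reading. To move the minimum by several millivolts, it would need to vary with gate voltage enough to compete with the channel's own response, probably by microamps, and also change between blank and sample. Over 0–0.5 V against silver/silver chloride, there is little electrochemistry available in dilute PBS. Even for this area, I'd roughly estimate leakage and slow-sweep charging at nanoamps to a few tenths of a microamp, around 0.1% of 300 µA or less. Its reproducible part also cancels in the blank correction, so it is unlikely to matter.

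Finally, the response is logarithmic, so I need the difference between the shifts, which also cancels the calibration intercept. They differ by 35 − 20 = 15 mV, and the ratio is 10^(15/15) = 10. The sample giving 35 mV contains about ten times the Bet v 1 concentration of the sample giving 20 mV.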